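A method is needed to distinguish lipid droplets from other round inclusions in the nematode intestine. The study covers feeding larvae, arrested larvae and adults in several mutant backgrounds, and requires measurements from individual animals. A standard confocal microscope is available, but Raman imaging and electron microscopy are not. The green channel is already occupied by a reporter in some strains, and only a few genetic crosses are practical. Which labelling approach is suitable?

I would fix the animals and stain with a far-red neutral lipid dye such as LipidTOX Deep Red. It needs no crosses, leaves green free, and works without feeding, which matters for arrested larvae.

1. Wash staged animals and fix in 1 to 2% formaldehyde for about 30 minutes. Freeze and thaw them to permeabilise the cuticle, optimising separately for dauers.
2. Stain for an hour or more, starting at 1:200 in PBS. Minimise detergent and alcohol, which can fuse or extract droplets.
3. Image sequentially, exciting the dye at 633 or 640 nm. Take stacks of the same intestinal region in about 20 animals per group, over three batches, treating each animal as one measurement.
4. Include unstained animals at each stage, and check that your reporter survives fixation.
5. Spend your crosses on a red droplet marker, such as DHS-3::mCherry, in wild type and the most extreme mutant. Rings around the stained cores confirm droplet identity.

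For live or repeated imaging, that marker is the better choice, although its expression can vary with stage. Without a far-red laser, use LipidTOX Red. Nile Red after fixation is cheaper, but bleeds into green.

Avoid feeding Nile Red to live worms, since it mainly labels gut granules. Fed C1-BODIPY-C12 can label both compartments, with the brightest objects mostly gut granules in late feeding larvae but droplets in newly formed daf-2 dauers. If you use it, check each stage in a mutant lacking gut granules, such as glo-4, where droplet labelling should persist.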